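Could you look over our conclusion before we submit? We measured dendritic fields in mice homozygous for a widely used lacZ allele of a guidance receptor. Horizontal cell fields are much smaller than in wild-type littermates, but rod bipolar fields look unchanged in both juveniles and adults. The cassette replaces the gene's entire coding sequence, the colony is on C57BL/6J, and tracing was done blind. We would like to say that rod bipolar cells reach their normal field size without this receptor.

Your reading is sound. Apparent sparing becomes suspect when an insertion leaves coding exons in place, because splicing around it can provide enough protein for less demanding cells. That calls for a verified germline deletion and a second look at any negative staining. Your allele removes the whole coding sequence, so no splicing could restore the receptor. Go ahead with the mice you have. Compare genotypes at each age, treating each animal as one replicate, and report the rod bipolar difference with its confidence interval. If that interval excludes a meaningful change, submit your conclusion.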